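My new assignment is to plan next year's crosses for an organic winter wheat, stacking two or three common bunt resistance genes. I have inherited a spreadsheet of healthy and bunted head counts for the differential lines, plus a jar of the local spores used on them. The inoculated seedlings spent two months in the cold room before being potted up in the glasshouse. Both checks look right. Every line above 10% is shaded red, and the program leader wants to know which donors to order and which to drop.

The donor list depends on which genes really fail here, and the red cells cannot settle that. The 10% cutoff belongs to field trials. Long, constant cold followed by indoor growth can push several useful genes over it, possibly because early cold weakens some resistances while favoring infection. Dropping all the red donors could cost us good stacks.

The checks offer little reassurance. A very susceptible line has little room to rise, and a very resistant one may stay clean anywhere. Even similar rankings indoors and outside would allow different verdicts. Nor can I subtract a fixed amount, because genes respond differently.

I will therefore start crosses with the strongest indoor performers, retain the red donors, and make the final choice from field data.

1. I will coat seed of every differential and both checks with the same local spores, at about 0.75 g per 100 g.
2. I will sow outside in autumn, in soil at 5–10 °C, with at least two randomized blocks and roughly 140 plants per plot, for two seasons.
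3. I will calculate 100 × bunted heads / total heads, counting any head with a bunted spikelet. If the susceptible check falls below about 50%, I will distrust the passes.
4. I will drop genes that repeatedly exceed 10% and keep those that stay at or below it. Borderline or conflicting cases go back outdoors, since an indoor retest would confuse rare virulence with environment.
5. I will flag genes that fail only indoors as possibly environment-sensitive and stack them with other effective genes. Indoor failures in lines that cannot overwinter will remain unresolved.

The evidence for this effect is limited, and cold has not been isolated as its cause. Comparing both sets of verdicts line by line will show how much it affects our material. Indoor failures may matter more at sites with similarly prolonged cold, and dwarf bunt or another region's spores will need separate tests.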